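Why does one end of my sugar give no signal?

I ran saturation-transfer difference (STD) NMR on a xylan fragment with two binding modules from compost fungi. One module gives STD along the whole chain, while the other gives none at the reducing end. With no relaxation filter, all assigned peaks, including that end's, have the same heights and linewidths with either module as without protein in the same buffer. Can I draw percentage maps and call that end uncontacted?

**Best answer:** Yes, draw the maps, and word it as "no contact detected." Missing STD can conceal a contact when protein selectively broadens that residue's lines through exchange, and percentages should then be abandoned. Your unchanged heights and linewidths exclude that explanation, because the reducing end is plainly visible and simply receives no detectable saturation.

Work out (I_off − I_on)/I_off for each resolved proton, then express it as a percentage of the largest value for that module. Both datasets support the usual comparison of relative contact patterns.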